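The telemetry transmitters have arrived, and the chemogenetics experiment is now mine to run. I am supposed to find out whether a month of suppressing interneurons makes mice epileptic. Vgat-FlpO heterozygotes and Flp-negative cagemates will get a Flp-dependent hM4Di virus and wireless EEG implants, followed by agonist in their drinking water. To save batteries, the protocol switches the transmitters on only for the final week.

Carriers of this allele may have spontaneous seizures after virus and electrode surgery, before anything is suppressed. An excess over negative cagemates would therefore not implicate silencing. Little is known across colonies, so I must check ours.

I will spend battery life on at least one baseline week after two weeks of recovery, then record throughout treatment. Carriers will be randomized to hM4Di with agonist, hM4Di with vehicle, or reporter with agonist. I will compare their changes in seizure frequency. Any baseline epilepsy limits my conclusion to whether silencing aggravated it.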